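A protein chemist naturally assumes that one smooth unfolding curve means one transition. Yet when a floppy helix is stiffened, a folded-or-unfolded fit can exaggerate the whole protein's gain in stability, probably because separate transitions have merged.

Similarly, assuming one extractable total for a plant overpredicts what longer extraction with weaker solvent recovers, possibly because some material stays trapped. Both calculations pass an untested assumption into their answer.

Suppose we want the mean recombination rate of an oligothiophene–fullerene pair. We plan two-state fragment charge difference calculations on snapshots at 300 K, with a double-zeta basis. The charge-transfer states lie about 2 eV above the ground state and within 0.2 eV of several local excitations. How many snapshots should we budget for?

Here too a structure is imposed, producing bias that averaging cannot remove.

| Case | Imposed | Possibly missed | Overstated |
|---|---|---|---|
| Protein | One transition | Local unfolding | Stability gain |
| Plant | One plateau | Retention | Yield |
| Pair | Two states | Mixing | Recombination |

A wide gap gives no protection, and probably magnifies contamination. Even fairly pure states can have recombination couplings 30 to 100 times too large, while separation couplings shift only about threefold either way.

Evidence is mixed, so test a few snapshots before budgeting. Diagonalize the charge-difference matrix over the ground and all low-lying excited states, then rediagonalize the Hamiltonian within neutral and charge-transfer blocks. Add states until the couplings between blocks settle, and choose the snapshot count from the spread of the resulting rates.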